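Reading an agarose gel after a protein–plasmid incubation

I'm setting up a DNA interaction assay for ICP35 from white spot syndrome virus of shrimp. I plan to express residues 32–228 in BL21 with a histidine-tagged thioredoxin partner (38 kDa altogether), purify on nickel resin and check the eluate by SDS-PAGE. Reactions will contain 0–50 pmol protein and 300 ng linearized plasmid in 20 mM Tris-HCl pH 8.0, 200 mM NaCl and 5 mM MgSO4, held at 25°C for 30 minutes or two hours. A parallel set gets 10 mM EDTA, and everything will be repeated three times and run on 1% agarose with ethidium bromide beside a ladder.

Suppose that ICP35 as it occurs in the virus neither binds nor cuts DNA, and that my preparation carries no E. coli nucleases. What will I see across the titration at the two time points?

The protein in your tubes is a truncated fusion, with roughly 40% of its mass coming from the thioredoxin partner, tag and linker, so it is worth asking whether it could do something that viral ICP35 cannot.

To digest the plasmid, the fusion would need a catalytic site for phosphodiester hydrolysis. Thioredoxin is a small disulfide reductase with no nuclease activity, and a histidine tag does not supply one under these conditions. A fusion partner can alter folding or block an existing active site, but creating a nuclease from an inactive protein is very unlikely. The usual source of unexpected digestion in nickel eluates is a co-purifying E. coli nuclease, which you have excluded. Binding by the tag is also unlikely, since thioredoxin is acidic, the histidines are mostly uncharged at pH 8.0, and 200 mM NaCl weakens incidental electrostatic contacts. Nor will 5 mM magnesium measurably hydrolyse DNA in two hours at 25°C.

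You should therefore see one sharp band at the full length of the linearized plasmid in every lane, from 0 to 50 pmol protein. Its position and brightness will match the no-protein control, apart from ordinary loading variation. There will be no progressive fading, smear or smaller fragments to indicate cutting, and no shifted band or DNA held in the wells to indicate binding. The protein itself will not show up with ethidium bromide.

The 30-minute and two-hour reactions will look the same, because there is no reaction for the extra time to advance. The 10 mM EDTA is enough to chelate the magnesium, but with no metal-dependent activity to inhibit, those lanes will match the others. All three repeats should give the same even row of intact plasmid bands.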